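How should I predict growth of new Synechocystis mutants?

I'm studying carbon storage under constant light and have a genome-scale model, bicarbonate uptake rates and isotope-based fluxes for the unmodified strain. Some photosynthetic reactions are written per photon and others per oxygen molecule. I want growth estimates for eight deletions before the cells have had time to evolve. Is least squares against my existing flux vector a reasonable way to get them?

Change the quantity you compare to each metabolite's total production, and minimize D = Σₘ|tₘ(v) − tₘ(w)|. Here tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ is called turnover, S holds the coefficients, and v and w are the mutant and reference fluxes.

Your light reactions show why. Writing the same process per photon gives it a larger numerical flux than writing it per oxygen, so least squares protects it more strongly. Such choices can push growth up or down, even to zero. The amount of each metabolite produced is identical either way.

To implement this, give reversible reactions two nonnegative fluxes, in the reference too. Sum over intracellular metabolites, including ATP and NADPH. Impose Sv = 0, your bounds and the deletion. With D fixed at its optimum, settle ties using the smallest Σ|vᵢ − wᵢ|/|wᵢ|, skipping zero references, and read off biomass flux.

Watch for reactions running both ways at once, which fakes production. Binary direction variables prevent that. The approach has had little validation, so compare it with a few measured growth curves in your organism.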